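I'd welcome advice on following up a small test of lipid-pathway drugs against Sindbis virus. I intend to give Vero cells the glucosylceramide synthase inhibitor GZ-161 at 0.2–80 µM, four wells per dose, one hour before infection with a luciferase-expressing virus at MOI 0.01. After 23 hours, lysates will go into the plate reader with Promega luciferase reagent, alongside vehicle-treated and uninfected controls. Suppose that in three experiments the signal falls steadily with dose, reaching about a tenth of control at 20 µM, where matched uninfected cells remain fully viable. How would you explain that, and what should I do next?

Let's ask what a luciferase assay relies on. It works as a virus count when light follows viral gene expression and the compound leaves the enzyme and the cells alone. At MOI 0.01, we start with about 1% of cells infected, and Sindbis completes several cycles in 23 hours, so most of our light depends on infectious virus being made and spreading.

Could the drug just dim the reporter? It would have to remove about 90% of the signal by itself. Removing the medium and adding lysis buffer and reagent dilutes the drug considerably, and a tenfold block of general translation would be hard to square with fully viable Vero cells. Reduced expression from the viral genome would usually affect viral proteins too. A pure reporter artefact is therefore unlikely.

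The mechanism is less secure. Inferring a lipid requirement from an inhibitor assumes that the lipid has been depleted and that the dose is selective. One hour will barely change existing glycosphingolipid pools, although they may fall during later cycles, and 20 µM is well above what this class needs to inhibit the synthase. GZ-161 is also a lipophilic amine, so it could disturb the acidic endosomes that Sindbis uses for entry. That is a credible alternative, but it would still be an antiviral effect.

Our best reading is that GZ-161 really reduces Sindbis multiplication at a non-toxic dose, with the target still to be established. Next we should titrate supernatants by plaque assay, expecting a clear fall, though not necessarily exactly tenfold. Spiking drug into infected control lysate will cheaply check the enzyme. Then we can use single-cycle time-of-addition experiments to locate the step, and compare the doses that lower glucosylceramide with those that inhibit virus. If the drug still works in UGCG-knockout cells, it is acting through something else.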